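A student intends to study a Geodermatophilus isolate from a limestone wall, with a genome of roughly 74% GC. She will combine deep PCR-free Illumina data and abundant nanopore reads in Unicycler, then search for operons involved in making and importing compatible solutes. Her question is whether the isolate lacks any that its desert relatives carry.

Would an empty search establish absence? No. Above about 70% GC, hybrids founded on short reads can lose entire clusters and over a tenth of the genome despite generous sequencing.

Must her isolate be affected? No. Cluster loss is demonstrated in Pseudonocardia with older nanopore reads, and results vary by laboratory, so she must check.

How should she proceed? She should assemble the long reads separately, polish with short reads as needed, and align the assemblies' nucleotides. She should declare an operon absent only when both assemblies and raw long reads concur.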